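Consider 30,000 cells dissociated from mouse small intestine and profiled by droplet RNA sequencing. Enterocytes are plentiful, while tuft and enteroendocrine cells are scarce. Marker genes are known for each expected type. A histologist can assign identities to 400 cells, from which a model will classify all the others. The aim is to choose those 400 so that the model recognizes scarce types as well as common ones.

Droplets capture types roughly in proportion to their abundance in the suspension. A type with frequency f therefore receives about 400f random labels, or just two when f is 0.5%. This motivates directing labels toward what the model has yet to learn.

For predicted class probabilities p, its indecision is the entropy, H = −Σ p log₂ p. A certain call gives zero bits, and an even split between two types gives one.

Some droplets hold two cells, whose mixed profile can also raise H. That makes the 75th percentile of entropy look like a sensible refuge. But consider where the labels go. Random sampling places a quarter of them across the top quartile and spreads the rest widely. A narrow band at the 75th percentile never reaches the extreme tail and has little spread. If rare types and hard boundaries occupy that tail, the band loses twice. This mechanism is untested, but the practical ordering on filtered data is better supported: highest entropy comes first, random second, and the band last.

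Artifact removal and cell selection should thus be separate operations.

1. Remove doublets before selecting anything.
2. Since the model can only predict types it has seen, seed it with about 20 labeled cells, taking each expected type in turn and choosing the unpicked cell with the greatest mean marker expression.
3. Fit a random forest to about 20 principal components.
4. Label the ten unlabeled cells with the greatest H, refit, and iterate to 400.
5. Veto suspect cells singly, and count labels by type, since an omitted type resembling a known one can have low H.

The argument gives no effect size and does not cover heavy contamination or unreliable labels. Given reference annotations, measure held-out balanced accuracy against equal-budget random sampling over about ten splits, and test any softer cutoff likewise.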